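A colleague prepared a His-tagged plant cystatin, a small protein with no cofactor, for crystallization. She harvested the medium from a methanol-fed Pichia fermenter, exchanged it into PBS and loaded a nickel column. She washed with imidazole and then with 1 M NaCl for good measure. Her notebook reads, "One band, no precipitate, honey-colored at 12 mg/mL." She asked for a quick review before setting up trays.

The honey color deserves attention, because this protein should absorb no visible light. It suggests that pigment from the culture has bound to the cystatin. Her salt wash would not release it, and her single band speaks only to the absence of other proteins.

I recommend repeating the capture on two small portions, using 20 mM Tris, 150 mM NaCl, pH 8.0 throughout. Both receive 20 column volumes with 20 mM imidazole. One then receives the decisive treatment: 20 volumes with 1% lauryldimethylamine N-oxide (LDAO), chased by 30 volumes of buffer alone. Swapping in Triton X-100 would leave the pigment behind. Both are eluted with 300 mM imidazole.

At equal protein concentrations, she should look for a broad 400 nm peak in the control and baseline absorbance over 350–500 nm after treatment.

This is an extrapolation from nanobodies, so she should also compare protease inhibition and examine the detergent wash by SDS-PAGE. We do not know that pigment hinders crystallization. Leftover LDAO could influence it, however, and should be measured before she sets trays.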